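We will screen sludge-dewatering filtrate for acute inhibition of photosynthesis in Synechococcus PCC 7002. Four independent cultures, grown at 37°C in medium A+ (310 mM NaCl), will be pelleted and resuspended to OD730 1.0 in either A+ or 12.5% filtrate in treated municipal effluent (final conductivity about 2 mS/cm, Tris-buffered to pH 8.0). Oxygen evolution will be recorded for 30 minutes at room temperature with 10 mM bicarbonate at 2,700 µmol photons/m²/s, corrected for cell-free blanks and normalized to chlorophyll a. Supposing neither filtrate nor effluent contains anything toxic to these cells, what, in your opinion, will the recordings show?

Your cells will drop from roughly 700 to 60 mOsm, so osmotic shock is worth considering. However, PCC 7002 is a walled, euryhaline strain that tolerates low salt, and mechanosensitive channels release excess solutes within seconds. Any disturbance should be small or brief against a 30-minute recording. Sodium-dependent bicarbonate uptake should also hold up, since the effluent and sodium bicarbonate together supply roughly 15 to 20 mM sodium, against a requirement of a few millimolar.

Oxygen will accumulate faster than carbon runs out. At roughly 4 µg chlorophyll per mL and 200 to 300 µmol oxygen per mg per hour, you would make about 0.4 to 0.6 mM oxygen over the run. That uses only around 5% of the bicarbonate, but exceeds air saturation, about 0.25 mM. Bubbles, together with some photoinhibition at this intensity, may bend the later traces in both media.

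I expect brisk oxygen evolution in both, with similar chlorophyll-normalized rates and no substantial inhibition in the wastewater mixture. Compare the early linear slopes once the first minute or two has settled, and check that your sensor covers the full oxygen range.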